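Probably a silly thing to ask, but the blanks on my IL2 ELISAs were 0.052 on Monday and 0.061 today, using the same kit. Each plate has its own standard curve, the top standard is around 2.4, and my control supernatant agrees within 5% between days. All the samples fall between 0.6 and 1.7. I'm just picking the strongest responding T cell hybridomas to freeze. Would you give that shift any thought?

No, that's ordinary variation between plates. Both blanks are low, and a difference of 0.009 is only 1.5% of your weakest sample's signal. Each plate has its own curve, your samples sit below the top standard, and the control agreeing within 5% shows that the days are comparable.

Go ahead and pick your hybridomas, ranking them by interpolated IL2 concentration. If two are nearly tied at your cutoff, freeze both. Bank a few vials of each at early passage, since T cell hybridomas can lose TCR expression and responsiveness with prolonged culture.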